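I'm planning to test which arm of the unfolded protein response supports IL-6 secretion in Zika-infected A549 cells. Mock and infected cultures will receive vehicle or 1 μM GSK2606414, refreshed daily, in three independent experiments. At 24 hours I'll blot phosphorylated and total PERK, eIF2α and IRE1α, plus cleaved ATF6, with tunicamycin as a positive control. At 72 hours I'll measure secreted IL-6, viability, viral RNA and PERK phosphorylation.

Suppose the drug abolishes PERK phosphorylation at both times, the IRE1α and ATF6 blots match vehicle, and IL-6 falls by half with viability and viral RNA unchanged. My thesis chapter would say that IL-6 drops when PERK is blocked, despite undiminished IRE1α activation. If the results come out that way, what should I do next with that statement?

With viability and viral RNA unchanged, a halving of IL-6 would be hard to blame on fewer cells or less infection. The vehicle cultures account for the solvent, and the loss of PERK phosphorylation at both times would show that the drug kept working. I would believe the drop.

The words "despite undiminished IRE1α activation" reach further, because a reader will take them to cover the period when that IL-6 was made. You would have measured IRE1α at 24 hours and IL-6 at 72. If refreshing the drug means replacing the medium, you also remove the earlier cytokine, so everything you assay was secreted at least a day after the blot.

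Could IRE1α change in between? The arms of the response are coupled. Blocking PERK releases a brake on translation, which can increase ER stress, but it also removes ATF4-dependent support for IRE1α expression and signaling. Meanwhile viral protein keeps accumulating. Early agreement with vehicle therefore says little about day three. Since spliced XBP1 can promote IL-6 transcription, a late fall in IRE1α activity could produce your whole result through the very arm your sentence appears to exclude. I cannot predict whether that happens, but it is plausible enough to need measuring.

There is also a limit on attributing the effect to PERK. At 1 μM, GSK2606414 inhibits RIPK1 as well, which participates in inflammatory signaling. Naming the drug in your sentence keeps it accurate, while a claim that PERK itself is required would need genetic support.

For now, write that GSK2606414 halves IL-6 at 72 hours, with IRE1α phosphorylation unchanged at 24. Then measure IRE1α activation at 72 hours, using the lysates you are already collecting for phosphorylated and total IRE1α, and the cellular RNA for XBP1 splicing. If both are raised over mock and undiminished by the drug, you can restore the clause for both times. If they fall, the chapter should leave open that IRE1α mediates the effect.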